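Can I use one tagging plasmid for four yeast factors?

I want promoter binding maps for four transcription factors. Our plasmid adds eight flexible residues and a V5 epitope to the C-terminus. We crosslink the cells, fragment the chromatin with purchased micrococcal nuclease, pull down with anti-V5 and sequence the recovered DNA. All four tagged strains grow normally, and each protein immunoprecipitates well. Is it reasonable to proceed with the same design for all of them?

Yes, go ahead with the plasmid you have. Eight residues would concern me if they tethered the nuclease to your factor, as in ChEC-seq. There the enzyme must stretch from the tagged terminus to the DNA, and a short connection can prevent cleavage, probably when that terminus sits far away. For such fusions, a shared cassette should start with about 33 residues, including the epitope.

Your nuclease comes from a tube and diffuses to the chromatin by itself. The linker only has to leave the epitope accessible and the factor functional, and your pull-downs and growth checks are reassuring on those points. Adding length would not change the enzyme's access to DNA.

Titrate the digestion to obtain a reproducible fragment range, and save some digested input from every sample. Process an untagged strain in parallel, and check a few known targets against unbound regions by qPCR. Then sequence biological replicates, call peaks against the matched input, and set aside peaks that also appear in the untagged control.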